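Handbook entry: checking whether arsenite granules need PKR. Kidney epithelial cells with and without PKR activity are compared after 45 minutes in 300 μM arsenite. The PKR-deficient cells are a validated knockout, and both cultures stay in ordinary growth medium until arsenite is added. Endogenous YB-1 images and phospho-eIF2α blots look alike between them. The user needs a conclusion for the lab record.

1. Review pretreatments. C16 (5 μM, one hour) can suppress granules despite intact eIF2α phosphorylation and, like actinomycin D or earlier stress, moves HuR and TIA-1 into the cytoplasm. Here PKR was removed genetically and nothing preceded arsenite, so relocation controls are unnecessary.
2. Score normally, multiplying total granule area by mean granule intensity above surrounding cytoplasm, to capture both size and enrichment.
3. Compare independent cultures, because staining varies. If granules and phosphorylation match, record that PKR is dispensable under these conditions, as expected for a stress acting through HRI.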